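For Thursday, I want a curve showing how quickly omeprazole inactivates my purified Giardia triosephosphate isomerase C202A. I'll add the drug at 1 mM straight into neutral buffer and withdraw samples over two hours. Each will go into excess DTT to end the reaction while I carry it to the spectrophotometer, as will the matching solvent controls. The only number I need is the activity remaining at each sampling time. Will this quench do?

With unacidified omeprazole on this enzyme, activity levels off after DTT but does not climb back, and the blocked thiols stay blocked. That would matter if I wanted to regenerate the protein, or took a level reading as proof of reversal.

All I need, though, is for inactivation to stop when I sample, and excess DTT does that whatever the bond is. Recovery would actually spoil my curve. I'll quench in 5 mM DTT, divide each rate by its solvent control, and plot the time course as planned.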